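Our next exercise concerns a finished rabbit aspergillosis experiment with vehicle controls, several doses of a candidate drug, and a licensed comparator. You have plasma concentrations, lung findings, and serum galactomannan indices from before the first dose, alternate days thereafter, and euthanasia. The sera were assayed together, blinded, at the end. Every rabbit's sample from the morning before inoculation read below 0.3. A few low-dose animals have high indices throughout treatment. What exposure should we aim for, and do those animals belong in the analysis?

An experienced eye goes straight to the samples taken before inoculation, all of which fall below the usual 0.5 threshold. High, flat profiles mislead when a rabbit was already positive before infection, which is why baselines are worth reading while replacement is possible. These rabbits all started negative. Their antigen appeared after inoculation, so every one stays in, and we analyze the data in the ordinary way.

First, plot the controls and confirm that they rise from their low starting values. Then look at the lung findings for the low-dose animals that stayed high. Substantial disease there supports the straightforward reading, which is that treatment failed to control the infection. Removing them would flatter the drug.

Second, fit a linked pharmacokinetic-pharmacodynamic model to the concentrations and indices as measured. From it, estimate each rabbit's exposure, final index, and area under the index curve.

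Third, choose the exposure measure. Dose fractionation tells you whether the effect follows total exposure, peak concentration, or time above a threshold. If only one schedule was used, those measures move together, so you will need fractionation data to separate them.

Fourth, fit E = E0 − Emax × X^H/(X50^H + X^H), once for the final index and once for the area under its curve. In this expression, E0 is the response without treatment, Emax is the largest reduction, X is exposure, X50 is the exposure giving half that reduction, and H sets the steepness. Your poor responders help define the low-exposure end.

Finally, find the effect that the licensed drug produces at exposures achieved in patients. Read from your candidate's curve the exposure that matches it, and report that as the target, with its uncertainty. State that all baselines were negative and that no animal was excluded on that account.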